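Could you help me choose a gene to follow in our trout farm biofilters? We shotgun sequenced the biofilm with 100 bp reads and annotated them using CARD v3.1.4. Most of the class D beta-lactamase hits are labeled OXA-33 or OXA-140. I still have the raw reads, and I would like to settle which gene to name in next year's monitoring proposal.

People usually pick the leading label or default to the family's familiar OXA-1, but either choice can misname the gene. In v3.1.4, both your labels are truncated copies of OXA-4, so they probably represent one target.

Align those references against their family to verify which full-length allele contains them, and pool their reads under it, counting each once. Next, assemble the biofilm reads, compare the complete gene with full-length alleles, and map reads back to check distinguishing bases. Propose OXA-4 if those checks agree. Until then, write "OXA-1 family, most likely OXA-4."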